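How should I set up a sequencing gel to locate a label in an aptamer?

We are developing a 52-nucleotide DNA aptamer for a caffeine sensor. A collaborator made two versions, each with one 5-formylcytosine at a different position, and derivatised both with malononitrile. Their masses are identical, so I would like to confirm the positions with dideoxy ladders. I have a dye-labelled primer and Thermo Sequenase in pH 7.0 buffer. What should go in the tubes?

Best answer: The choice that matters most is to keep dATP low and dGTP high. You may have heard that the malononitrile adduct reads as T, which suggests supplying more dATP. In your buffer, however, the enzyme can put either A or G opposite it, and it pauses after A. Extra dATP therefore adds truncated products to every lane, just where you need to read.

1. Give every tube final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP.
2. Use 3 pmol primer, 4 pmol aptamer and 2 U enzyme per 10 µL reaction.
3. Prepare four sequencing tubes, containing respectively 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP. The adduct causes some ddGTP termination, so it could pass for C in these lanes.
4. Prepare a fifth with 112.5 µM 3,7-dideaza-ddATP, which you may need to have made. Stay at pH 7.0, where its protonated base pairs with the adduct and discriminates against T. Use less if it gives bands at template Ts.
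5. Prepare a sixth with no terminator, then incubate everything at 60 °C for two hours, because insertion at the adduct is slow.
6. Run a denaturing gel. Assign the label only where lane five has a strong band above the background in lane six.

If lane six shows heavy stalling, reduce dATP:dGTP stepwise, scaling each ordinary terminator with its dNTP. Follow stalled versus full-length product, and back off if dATP shortage creates new stops. Mass spectrometry of the stalled strand can tell you which base went in. Pausing may not vanish entirely.

This is a qualitative method supported by only a few synthetic templates of about your length, so try a known-position control first. Recheck the ratio if you change enzyme, pH or length. It is unvalidated for PCR or genomic DNA and unsuitable for C-to-T conversion assays, which need A insertion.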